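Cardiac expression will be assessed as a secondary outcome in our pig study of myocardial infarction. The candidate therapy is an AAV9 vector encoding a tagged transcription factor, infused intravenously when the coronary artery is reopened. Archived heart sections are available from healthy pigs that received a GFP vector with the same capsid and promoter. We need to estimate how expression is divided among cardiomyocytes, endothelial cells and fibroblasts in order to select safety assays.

Estimates will come from infarcted pigs receiving the candidate itself under the intended dosing protocol. The archive cannot substitute, because injury and cargo can each change which cells express a vector, even when capsid and promoter match. That concern derives from limited evidence in mouse brain, so we will test it here against GFP-only vector in infarcted and healthy hearts. We will co-stain the tag or GFP with cell-type markers early and at the endpoint. Wherever the patterns disagree, the candidate's pattern will determine the safety assays.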